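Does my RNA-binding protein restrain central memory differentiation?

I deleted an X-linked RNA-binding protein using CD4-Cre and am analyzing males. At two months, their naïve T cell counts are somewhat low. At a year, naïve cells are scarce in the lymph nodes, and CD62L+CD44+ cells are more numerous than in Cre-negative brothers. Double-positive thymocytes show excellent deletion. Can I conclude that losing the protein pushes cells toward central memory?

**Best answer:** Not yet, because those cells may still have your gene. CD4-Cre typically misses under 1% of thymocytes, but if mutants are disadvantaged, lymphopenia lets that remainder proliferate, become CD44-high and occupy nearly a whole subset.

Take young and year-old males and sort CD4 and CD8 cells separately into naïve, CD62L−CD44+ and CD62L+CD44+ fractions. Run genomic PCR for the floxed and deleted alleles on each. Don't skip fractions that look normal, since either lineage can be replaced early with no change in CD44-high frequency. How often this happens across genes is unknown, so you need your own genotypes.

If you get both bands, use qPCR. Calculate ΔCt as floxed exon Ct minus unaffected locus Ct, then subtract the ΔCt of Cre-negative floxed cells to obtain ΔΔCt. Your males are hemizygous, so r = 2^(−ΔΔCt) is the undeleted cell fraction. Multiply each count by (1 − r) to count mutants.

An undeleted population means that mutants were lost and replaced, whether through poor survival or poor proliferation. If it is fully deleted, your idea remains plausible, as does homeostatic expansion.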